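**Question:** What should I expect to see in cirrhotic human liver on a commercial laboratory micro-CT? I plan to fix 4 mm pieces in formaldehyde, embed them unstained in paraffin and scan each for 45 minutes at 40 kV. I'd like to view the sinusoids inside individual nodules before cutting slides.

**Best answer:** You're asking a brief exposure to separate two light, intermingled materials. Small density differences give weak signals that noise easily covers. With tissue and wax, that is probably the limiting factor, and your nodules may look solid even where sinusoids run through them.

Some labs do get cellular detail in paraffin, while others struggle with liver. Find out where you stand by punching a narrow core, scanning overnight or longer, and applying drift correction and phase retrieval. Use slides from that core as your reference.

If contrast is still poor, freeze-dry fixed, unstained pieces. The order is acetic acid, buffered saline, ultrapure water, ethanol, snap-freezing and lyophilisation. Scanned dry, liver can show sinusoids and septa clearly, though the method is only lightly tested. Rehydrate and embed afterwards for H&E and immunostaining, checking antibodies against a routine control. Measure the pieces before and after drying, because nodules can largely keep their arrangement while the tissue contracts to two-thirds of its length, or about 30% of its volume.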